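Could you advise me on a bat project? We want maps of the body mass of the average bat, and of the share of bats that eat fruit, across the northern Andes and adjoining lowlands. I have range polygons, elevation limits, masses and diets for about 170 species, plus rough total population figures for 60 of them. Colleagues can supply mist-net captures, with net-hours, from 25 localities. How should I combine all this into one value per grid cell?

Let every species present in a cell count equally, even though you want an average over individual bats.

Dividing your population figures by range area would give each species one density everywhere. Real densities vary enormously within a range, so a locally scarce bat could end up controlling a cell's value. Leaving abundance out biases the mean only if local abundance covaries with the trait, and that link can be very weak. Crude weights can easily add more error than they remove.

1. Trim each polygon to the species' elevation limits, using seasonal ranges where relevant, and overlay them on an equal-area grid. Include all 170 species.
2. Take the logarithm of mass.
3. For a cell with S species, calculate mean log mass as Σ(log mass)/S. The fruit-eating share is the number of fruit-eating species divided by S.
4. Convert captures to captures per net-hour, n. Within each locality, correlate log n with log mass and compare log n among diets by analysis of variance. If fruit eaters are consistently commoner, the map will understate their share. Remember that nets catch some bats much more readily than others.
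5. Reserve widely separated localities and calculate Σnt/Σn at each, where t is log mass or a 0/1 score for fruit eating. Regress mapped on observed values and report R² and slope.
6. Try population weights on the 60 species that have figures, against equal weights on those same 60. Switch only for a metric whose validation improves.

Expect the map to flatten real gradients and underestimate the highest values. Getting the number of species right will not show that the traits are right. Support for this approach comes mainly from North American winter birds, so your netting data must decide how well it carries over to bats.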